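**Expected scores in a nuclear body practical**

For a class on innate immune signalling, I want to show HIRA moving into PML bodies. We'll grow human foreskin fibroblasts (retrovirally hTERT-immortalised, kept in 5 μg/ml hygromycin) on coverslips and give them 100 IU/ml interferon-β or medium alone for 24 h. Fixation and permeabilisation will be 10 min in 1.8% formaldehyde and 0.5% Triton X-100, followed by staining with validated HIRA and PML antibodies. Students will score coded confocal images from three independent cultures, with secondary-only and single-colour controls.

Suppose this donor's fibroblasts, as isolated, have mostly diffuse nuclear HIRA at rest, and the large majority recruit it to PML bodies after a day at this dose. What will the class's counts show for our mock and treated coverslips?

The donor's cells are known to respond, so the question is whether anything done since isolation would change that. Immortalisation is the first candidate. To spoil the demonstration, hTERT would have to disable interferon signalling or drive HIRA into PML bodies at rest. It maintains telomeres and, unlike viral oncoproteins, generally leaves interferon signalling and PML bodies intact. It also prevents replicative senescence, which itself sends HIRA to PML bodies, so it should help keep the mock score low.

The retroviral vector and hygromycin might conceivably provide a background stress. However, any innate response to the original transduction should have subsided long ago, and 5 μg/ml is a low maintenance dose for resistant cells. Neither is likely to imitate a day of interferon treatment.

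Triton present during fixation could extract some soluble HIRA and make the diffuse signal fainter. That applies to both sets of coverslips and tends to make bound HIRA easier to see. It would not create an interferon-dependent concentration of HIRA at PML bodies.

The class's counts should therefore resemble those of the original fibroblasts. Mock coverslips should show mostly diffuse nuclear HIRA, with distinct PML bodies and only a small minority of cells scored as positive. Treated coverslips should show HIRA foci overlapping PML in the large majority of cells, probably with brighter and more numerous PML bodies as well. Students will differ over borderline nuclei, but the contrast should be clear with the practical run as planned.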